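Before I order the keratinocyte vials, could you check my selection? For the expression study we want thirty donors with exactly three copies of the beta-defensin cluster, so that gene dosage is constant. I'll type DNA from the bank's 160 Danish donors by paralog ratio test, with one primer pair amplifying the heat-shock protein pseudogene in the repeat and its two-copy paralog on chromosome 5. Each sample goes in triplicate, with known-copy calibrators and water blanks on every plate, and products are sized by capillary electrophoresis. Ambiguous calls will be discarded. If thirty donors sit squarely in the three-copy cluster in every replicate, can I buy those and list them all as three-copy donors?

A paralog ratio test is normally trusted because one primer pair amplifies both loci with nearly equal efficiency. Calibrators correct plate shifts, triplicates expose random error, and blanks reveal contamination. Thirty three-copy donors among 160 northern Europeans is also a believable yield, so neither noise nor the count gives much reason for doubt.

Could a donor nevertheless sit squarely at three without having three copies? The assay counts only copies that amplify. A pseudogene is under little pressure to conserve its sequence, and a variant beneath a primer could make one repeat amplify poorly or not at all. A four-copy donor would then give a clean ratio of three to two. Every replicate would agree, the calibrators would look normal, and discarding ambiguous calls would not remove that donor. Capillary sizing would not reveal a missing contribution to an otherwise normal peak.

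The reference can mislead too, since losing one chromosome 5 signal doubles the apparent count. That would mostly push donors out of the selected group, so it matters less here. Loss of a repeat signal matters more because four copies is the commonest class in Europeans. With several repeats per person at risk, even an uncommon variant could move a few of those donors into the smaller three-copy class. The frequency of such variants in this bank is unknown, but nothing in the design would detect them.

Most of the thirty are likely to be correct, but there is a real risk that one or a few are not, so this assay alone does not justify labelling them all. Before ordering, confirm the candidates and any spares with an independent assay covering several sites in the repeat, preferably multiplex ligation-dependent probe amplification including the defensin genes themselves. Buy the donors for whom both methods give three.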